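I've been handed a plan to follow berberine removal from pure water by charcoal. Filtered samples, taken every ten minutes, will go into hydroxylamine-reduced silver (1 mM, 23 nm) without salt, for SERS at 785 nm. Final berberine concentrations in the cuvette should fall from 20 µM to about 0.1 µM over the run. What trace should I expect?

The plan assumes that more input always means more output, although this input also prepares the detector. Driving a preparatory step too far can spoil what follows. In subtractive cDNA hybridization, a prolonged first annealing improves enrichment but exhausts the strands needed to make the library.

Berberine aggregates my silver, and in excess it gives poorer enhancement, perhaps by reversing the surface charge. My earliest samples will be overdosed, so successful removal will for a while look like dye being released.

I should expect a weak plateau down to 10 µM, a severalfold rise to a sharp peak near 1 µM, then a fall to nothing at 0.1 µM. One intensity can therefore mean two concentrations. I'll measure a dilution of each sample too, using fresh colloid and equal mixture ages, and compare both readings with standards. I'll also record extinction near 700 nm, since that band's strength marks the peak, whereas a monolayer estimate or the mere presence of aggregates does not.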